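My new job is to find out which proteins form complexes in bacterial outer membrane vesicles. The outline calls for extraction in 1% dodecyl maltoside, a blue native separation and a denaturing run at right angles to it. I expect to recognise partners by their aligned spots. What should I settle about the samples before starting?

Direct loading risks a smear that hides even abundant complexes. My default is one wash: dilute about tenfold in cold native buffer with 0.5% dodecyl maltoside, then reconcentrate to the starting volume on a 100 kDa ultrafilter before adding dye.

This helps considerably in Porphyromonas gingivalis. For another species, I need to compare equal protein from untreated, merely diluted and washed extract, and a sharp unfiltered lane would let me skip filtering. I'll plan on washing, and keep it for another species when only that lane is sharp and my targets are retained.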